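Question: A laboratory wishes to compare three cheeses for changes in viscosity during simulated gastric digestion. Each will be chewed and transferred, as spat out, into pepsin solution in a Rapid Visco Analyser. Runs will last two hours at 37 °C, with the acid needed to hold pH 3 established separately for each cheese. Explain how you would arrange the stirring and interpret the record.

Model answer: Cheese buffers acid strongly, but the individual acid doses already allow for this.

The harder matter is that the stirrer must dismantle a soft solid as well as measure a liquid. Such solids can rotate intact with the blade, probably because breaking them takes an opposing, motionless surface. Cereal boluses do so in this instrument's smooth cup. Cheese may too, in which case differences in mixing would be mistaken for differences in digest viscosity.

I would inspect a trial run for a travelling lump. If one appeared, I would leave the paddle untrimmed and fit three evenly spaced vertical wall baffles, 1 × 1 × 50 mm, reducing clearance to roughly 1 mm. A second trial should show free rotation and no carried lump. I would then use the baseline for comparative viscosity, and the time at which brief spikes end as a qualitative indication of disintegration, verified by sieving.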